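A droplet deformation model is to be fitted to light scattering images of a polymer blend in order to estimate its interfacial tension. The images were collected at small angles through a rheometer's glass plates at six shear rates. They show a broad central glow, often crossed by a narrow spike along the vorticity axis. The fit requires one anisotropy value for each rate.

Begin with what reaches the camera. The beam crosses sample, glass, and optics, so approximately

I(φ, α) = S(φ) + G(φ, α),

where φ is azimuth from flow, α is lower plate angle, S is sample scattering, and G is instrument scattering. Crossed polarizers need not eliminate G.

Define anisotropy as the intensity-weighted average A = −⟨cos 2φ⟩ within a fixed scattering-vector band. A narrow instrumental spike at 90° and 270° has A ≈ 1. If it supplies a fraction f of the light,

A(measured) ≈ (1 − f)A(sample) + f.

Thus even spherical droplets can appear deformed, biasing the fitted tension.

Removing the sample sets S to zero and exposes G. Because G depends on α, one blank can neither exclude it nor reliably subtract it. Therefore, record blanks at several lower plate rotations using the measurement settings. If spikes appear, clean and remeasure. Treat sectors still affected in the blanks as missing at every rate. Since masking also changes A, apply the identical mask to the model before fitting. Leave genuine sample streaks unmasked.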